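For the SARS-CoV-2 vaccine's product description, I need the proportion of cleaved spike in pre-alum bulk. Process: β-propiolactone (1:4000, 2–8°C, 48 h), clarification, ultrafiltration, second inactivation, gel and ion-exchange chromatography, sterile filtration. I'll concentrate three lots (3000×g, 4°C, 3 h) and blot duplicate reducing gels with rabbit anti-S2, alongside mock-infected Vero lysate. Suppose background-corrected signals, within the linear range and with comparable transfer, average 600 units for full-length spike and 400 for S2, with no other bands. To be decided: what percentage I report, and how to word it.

I begin with what each band counts. An uncleaved spike chain contains one S2 region, and a cleaved chain yields one S2 fragment. On a reducing, denaturing blot, anti-S2 should therefore give about the same signal per molecule for both, so I need no molecular weight correction. With linear signals and comparable transfer, the fraction is 400 divided by the total of 1,000.

Could β-propiolactone distort that ratio? It can modify proteins, but it would have to alter antibody recognition differently in the two forms. They share the same S2 sequence and went through the same treatment, so I expect little bias. There are also no extra bands suggesting that substantial spike has been diverted into cross-linked species or smaller fragments. Shedding of S1 wouldn't undermine the count, because S2 remains anchored in the particle, although it means I can't claim that all cleaved spike retains S1.

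I also wonder about cleavage during the three-hour concentration. To shift the result by ten percentage points, about one in seven initially intact chains would have to be cut. That seems unlikely at 4°C in chromatographically purified material. Any cleavage or selective loss during manufacture is already part of the bulk I want to describe.

I'd report approximately 40%, worded as follows: "Approximately 40% of the spike protein in the purified, inactivated bulk before alum adsorption is in the cleaved form, estimated by reducing SDS-PAGE and anti-S2 immunoblot densitometry as S2/(S2 + full-length spike), using three lots analysed in duplicate." I'd calculate each lot's percentage separately and add the mean and observed range. The figure describes spike protomers, and I wouldn't present it as a percentage of virions or of prefusion spike, or as a release specification.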